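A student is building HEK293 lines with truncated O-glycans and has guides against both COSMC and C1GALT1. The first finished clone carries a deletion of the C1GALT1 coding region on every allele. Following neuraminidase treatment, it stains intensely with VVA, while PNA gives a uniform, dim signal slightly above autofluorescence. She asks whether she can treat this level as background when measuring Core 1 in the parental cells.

Use the dim signal as background and subtract it in the ordinary way. The justification follows from the sources of the fluorescence.

Write a sample's PNA signal as S = A + N + C, where A is autofluorescence, N is lectin binding unrelated to Core 1, and C is binding to Core 1. Neuraminidase has removed the sialic acid that could conceal the last term.

For C to exceed zero, a cell needs both the synthase C1GALT1 and a chaperone to fold it. When only COSMC is knocked out, the synthase is still made, and lectin evidence suggests that the homolog COSMC2 can rescue a little activity. Subtracting the signal of such a clone could remove real Core 1 binding.

This student's deletion removes the synthase itself. No chaperone can assist a protein that is never made, so C = 0 and S(clone) = A + N. The uniform staining also gives no hint of surviving wild-type cells.

Taking A and N to be similar in the two lines gives:

C(parent) ≈ S(parent) − S(clone).

She should stain and acquire both samples identically, subtract their median intensities, and report Core 1-dependent PNA binding. Deleting COSMC2 would add nothing here.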